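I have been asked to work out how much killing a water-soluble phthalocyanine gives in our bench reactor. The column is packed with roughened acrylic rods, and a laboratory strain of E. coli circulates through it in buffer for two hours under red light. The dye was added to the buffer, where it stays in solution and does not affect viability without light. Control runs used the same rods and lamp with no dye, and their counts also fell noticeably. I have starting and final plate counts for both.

The number of cells lost to a support depends on the surface they touch. A hydrophobic fluorinated sensitizer coating can almost abolish adhesion to rough plastic, and subtracting a bare control then understates killing. Is that a risk here? Our dye stays dissolved, so the cells meet the same bare acrylic in both runs, and the control measures a background that both share. I will do the ordinary subtraction. For each run I will calculate L = log10(initial count / final count), then report L(with dye) − L(without dye) as the photosensitized effect.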